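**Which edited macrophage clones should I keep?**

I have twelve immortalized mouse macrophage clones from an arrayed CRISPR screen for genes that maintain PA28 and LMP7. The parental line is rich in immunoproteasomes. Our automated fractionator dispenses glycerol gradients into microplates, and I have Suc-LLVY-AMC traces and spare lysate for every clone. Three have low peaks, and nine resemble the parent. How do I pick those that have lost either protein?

**Accepted answer**

Keep all twelve until you have blotted each for both PA28β and LMP7. Your nine ordinary traces could hide hits. The peak can barely move when PA28α/β disappears, and standard β5 fills in for missing LMP7. Labs disagree on whether that swap lowers, preserves or raises cleavage, and the PA28 evidence is thin, so test your own setup.

Run wild-type, PA28-knockout and LMP7-knockout cells in replicate through the same fractionator, loading equal protein. Locate the wild-type peak, usually near 31–33% glycerol, sum those wells for each sample, and divide by the wild-type sum. Adopt an activity cutoff only if the knockouts separate beyond replicate scatter.

Then choose clones by their bands. Weak PA28β with a normal peak counts as depletion, and weak LMP7 counts whatever the peak does. If PA28β and activity both fall clearly, suspect a second defect. Blot shortlisted clones for core α-subunits, since fewer cores, like inhibition, can reduce cleavage. Remember that lysate PA28β may miss selective PA28α loss or failed docking.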